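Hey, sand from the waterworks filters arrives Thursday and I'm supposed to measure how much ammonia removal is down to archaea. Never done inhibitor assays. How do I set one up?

I'd run three treatments in triplicate: no inhibitor, 1-octyne to block bacterial ammonia oxidizers, and acetylene to block archaea too. The archaeal share is at most the octyne rate divided by the control rate, after subtracting the acetylene rate from both.

Keep the sand damp and cool, and start within a day or two. Put 5 to 10 g in 160 mL serum bottles with 50 mL of unchlorinated filter water and 50 to 100 µM ammonium. Seal with butyl stoppers, then inject acetylene to 0.1% of the headspace, or octyne vapor to give 4 µM dissolved. Taylor and colleagues (2013, Applied and Environmental Microbiology) describe preparing the vapor stock, which is worth practicing before Thursday.

Shake gently in the dark at filter temperature. Measure ammonium and nitrite plus nitrate at 0, 2, 4, 8 and 24 hours, and fit the linear portion. Try one bottle first, because active sand can exhaust its ammonium within hours. If background nitrate swamps the increase, use nitrate-free mineral medium.

The main catch is comammox Nitrospira, which often dominate these filters and whose octyne response is less well established. Freeze some sand for archaeal, bacterial and comammox amoA qPCR. Octyne may also leave ordinary bacterial oxidizers partly active, so compare 2, 4 and 8 µM, and keep a set of bottles fed, aired and redosed for two weeks. If bacterial amoA rises alongside nitrate under octyne, inhibition was incomplete. Call your result octyne-resistant activity until these checks support calling it archaeal. If octyne can't arrive in time, 10 µM allylthiourea gives a rougher split.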